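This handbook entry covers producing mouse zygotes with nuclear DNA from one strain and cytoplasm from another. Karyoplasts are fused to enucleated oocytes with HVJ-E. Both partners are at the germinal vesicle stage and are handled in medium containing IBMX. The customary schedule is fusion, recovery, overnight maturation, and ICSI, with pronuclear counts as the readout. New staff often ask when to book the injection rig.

Book it for after maturation, as usual. Recovery becomes a concern with metaphase II transfers, where aspiration and fusion can activate the egg before sperm arrives. There, injecting first and exchanging spindles immediately can help. Germinal vesicle oocytes have no metaphase II arrest to lose and are not ready for sperm.

1. Complete the transfer in IBMX, because it maintains prophase arrest during handling.
2. Wash out the cytochalasin, allow recovery, and confirm fusion, so that only reconstructed cells go forward.
3. Remove IBMX and culture overnight, because the cells must mature before fertilization.
4. Inject oocytes showing a first polar body, since this indicates maturation.
5. Divide zygotes with two pronuclei and a second polar body by oocytes injected. Use in vitro matured ICSI controls, because culture itself affects fertilization.

If a project moves to metaphase II transfer, test both orders on age-matched eggs before choosing, since the benefit of early injection varies between laboratories.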